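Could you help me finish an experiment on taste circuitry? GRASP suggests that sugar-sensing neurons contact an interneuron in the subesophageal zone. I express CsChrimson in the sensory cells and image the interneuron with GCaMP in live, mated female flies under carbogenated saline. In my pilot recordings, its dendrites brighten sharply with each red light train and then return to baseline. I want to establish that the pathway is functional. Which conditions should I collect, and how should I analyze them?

Stay with ordinary saline, and spend your flies on replication and negative controls. Blocking inhibition with picrotoxin and CGP54626 is worthwhile when an anatomically supported target stays silent, since the intact brain can suppress a real response completely. Your dendrites already brighten with every train, so there is no silence to explain. The drugs would add spontaneous activity to a readable signal.

1. Prepare retinal-fed experimental flies and controls lacking either retinal or the CsChrimson driver. These controls matter most, because the red light itself could evoke activity or leak into the detector. Aim for roughly 10-20 flies per group, all mated females of similar age.

2. Image the dendrites where the GRASP signal lies. If you also capture axons, give them their own analysis.

3. Deliver four 5 s trains of 10 ms red pulses at 40 Hz, spaced 20 s apart. Hold light intensity and imaging settings constant across groups.

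4. Convert each trace to ΔF/F = (F − F0)/F0, where F0 is the mean fluorescence from 10 s to 0.2 s before the light starts.

5. Integrate from light onset to 1 s after offset, relative to the final second before stimulation. Average the four trials so that each fly contributes one value.

6. Compare the experimental group with each control using Mann-Whitney tests, and apply Holm correction. Inspect the traces as well to confirm that the rises follow the stimulus.

If the stimulus-locked response exceeds that of the controls, report that activating the sugar-sensing neurons excites this interneuron in mated females without drugs. Stop short of calling the effect monosynaptic, because an intervening neuron could carry the signal even where GRASP shows contact.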